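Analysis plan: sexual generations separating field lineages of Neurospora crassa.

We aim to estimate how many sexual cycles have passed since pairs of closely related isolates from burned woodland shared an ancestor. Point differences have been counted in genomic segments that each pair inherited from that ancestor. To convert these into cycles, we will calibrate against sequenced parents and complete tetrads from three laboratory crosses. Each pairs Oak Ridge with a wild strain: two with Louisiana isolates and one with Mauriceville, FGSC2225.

A calibration pooled over all parents would make the lineages look too old, by about twofold if it came from the Mauriceville cross alone. Repeat-induced point mutation (RIP) supplies most sexual mutations, and Mauriceville is a natural rid mutant that largely lacks it. RIP occurs before nuclear fusion, and Oak Ridge does not rescue the Mauriceville genome, although its own mutations make the cross look normal.

1. We will establish competence parent by parent, inspecting rid and confirming unknown activity in pilot crosses. This includes the woodland isolates, since a proficient calibration suits only proficient lineages.

2. Each mutation segregating 2:2 will be counted once per ascus and assigned to a parent by flanking polymorphisms. Those segregating 3:1 will be tabulated separately.

3. Counts will be split among duplicates (self-alignments exceeding 65% identity over at least 100 bp), their 400 bp flanks, and remaining sequence. Each will be divided by the recovery fraction for simulated mutations in that class, then by the number of asci.

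4. Every parental genome will be examined for the RIP signature: around nine tenths of mutations in duplicates, predominantly strand-clustered C-to-T or G-to-A changes. A few dispersed mutations will flag deficiency. Evidence on Mauriceville is sparse and its defect may be partial, so it will undergo the same examination.

5. Only proficient genomes will enter the calibration, at their full rates. Deficient genomes will be reported on their own.

6. For each class, cycles since the ancestor will be estimated as d/(2u), where d is detection-corrected differences per site and u is the proficient rate per site per cycle. Any coding rate will be counted directly, because scaling the total by coding fraction inflates it roughly tenfold.

We will carry the wide variation among proficient parents into the intervals. Estimates will remain approximate, since repeats can saturate and these rates do not cover mutations acquired during vegetative growth.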